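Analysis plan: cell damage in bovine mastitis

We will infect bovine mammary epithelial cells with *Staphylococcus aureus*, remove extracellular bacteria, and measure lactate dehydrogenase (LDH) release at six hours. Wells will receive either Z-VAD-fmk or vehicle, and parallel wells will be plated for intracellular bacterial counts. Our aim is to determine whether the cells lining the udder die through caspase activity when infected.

Reduced LDH release will not by itself be scored as caspase dependence. Z-VAD-fmk also inhibits staphopain A, a secreted *S. aureus* cysteine protease that promotes apoptosis-like epithelial death. This enzyme can account for most early lysis, so even partial inhibition might give substantial protection. Equal counts will not exclude this, because invasion and early replication do not require it.

1. We will confirm that our strain secretes staphopain A.
2. We will titrate Z-VAD-fmk against the purified enzyme with a fluorogenic substrate, spanning our working concentration. Controls will be vehicle, no enzyme and E-64.
3. For the primary comparison, we will test drug and vehicle with existing wild-type, staphopain A-deficient and complemented strains. For each strain and time, protection will be 1 − (drug LDH / vehicle LDH), after subtracting the matched uninfected value from each reading. Adding enzyme to the medium will not replace complementation, because this killing requires cytosolic bacteria.
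4. Sampling will continue beyond six hours until the mutant causes enough lysis for protection to be measurable. Loss of the enzyme only delays death, and the mutant may catch up by about ten hours.
5. We will infect caspase-knockout cells and use imaging to establish whether caspase activation in parental cells precedes membrane rupture. Late activation will not count as evidence of causation.

Protection that persists with the mutant will indicate another target, which could be caspases, cathepsins or calpains. Protection that disappears will fit either direct staphopain inhibition or caspases acting downstream of it, and the knockouts will help distinguish these.

Direct inhibition is known from purified enzyme, and its importance inside cells is unknown. The drug comparison across strains and the knockouts are reasoned controls that have not been validated for this purpose. If they remain incomplete, we will report the size and timing of protection and state that it does not establish caspase-dependent death.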